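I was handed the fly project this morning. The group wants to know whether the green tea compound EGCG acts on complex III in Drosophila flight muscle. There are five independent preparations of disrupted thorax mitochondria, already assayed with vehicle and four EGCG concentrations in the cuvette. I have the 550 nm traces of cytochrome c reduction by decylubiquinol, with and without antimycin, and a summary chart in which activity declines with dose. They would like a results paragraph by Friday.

I should redraw that chart with the total and antimycin rates beside their difference, and see which one moved before I write "inhibits." EGCG is a redox-active polyphenol. If it reacts with the substrates or shuttles electrons between them, it competes with the enzyme, and the background in a blocked cuvette may exceed the background in a working one. I would then subtract too much, even with equal EGCG in both.

First I will extract initial slopes for every preparation and dose, calling the total T and the antimycin rate B, and calculate S = T − B. Next I will take each change from that preparation's own vehicle and calculate confidence intervals across the five preparations. Since ΔS = ΔT − ΔB, I can see how much of the decline belongs to the background. All three dose curves go in the main figure, in the same absolute units.

If T drops and B stays put, I have support for inhibition. If B climbs under a steady T, I suspect interference. If they move toward each other, both may contribute. I must not mistake a wide interval around ΔT for evidence that T held steady.

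Should B climb, I will run EGCG without mitochondria, once with cytochrome c, once with quinol and once with both. Flat traces would still leave open a bypass that requires mitochondrial material. A side reaction could also mask true inhibition, so I want oxygen consumption measurements before making claims about catalysis. The evidence on where such interference starts is thin, and my own dose series will have to tell me. If we move on to complex I, I will also check for enzyme-free NADH oxidation with ferricyanide.

If background accounts for the decline, Friday's paragraph will say that the sensitive rate fell because the insensitive rate rose, suggesting nonspecific electron transfer without establishing inhibition. If B is flat and the enzyme-free controls show no EGCG effect, the ordinary subtraction can stand.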